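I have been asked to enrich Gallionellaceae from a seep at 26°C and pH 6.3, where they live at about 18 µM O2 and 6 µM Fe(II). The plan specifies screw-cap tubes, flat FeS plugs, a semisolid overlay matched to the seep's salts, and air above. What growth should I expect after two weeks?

These cells make heavy particles above an inhospitable surface, so I should ask whether they will stay put. In liquid, iron oxidizers probably fall with their oxides onto the nearly anoxic FeS, which is the reason for slanting the plug and leaving a plain agarose shelf beside it.

But falling requires a medium that lets particles through. My overlay is a gel, and will hold cells and oxides where they form. Growth bands in such tubes see roughly 10–30 µM O2 and 5–7 µM Fe(II), which brackets this seep.

If the population takes, I expect a rusty band suspended above the plug. I'll pour the plugs flat as specified and incubate in darkness at 26°C.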